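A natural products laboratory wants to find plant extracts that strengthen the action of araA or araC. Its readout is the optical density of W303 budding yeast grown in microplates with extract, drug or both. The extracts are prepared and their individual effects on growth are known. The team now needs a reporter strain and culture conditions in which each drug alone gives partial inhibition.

Work backwards from the reading. Growth slows when analogue triphosphate disturbs DNA synthesis. Making that triphosphate requires entry, a first phosphorylation and two further phosphorylations. As a rough model, the slowest step sets the supply:

Supply ≈ minimum of (uptake capacity, first phosphorylation capacity, later phosphorylation capacity).

In defined medium free of thiamine, adenine, uracil and leucine, the middle term is the main limit for both drugs. It follows that a foreign transporter raises a term that is already adequate.

The middle term also depends on the substrate. Human deoxycytidine kinase (DCK) favours araC over araA, and native adenosine kinase provides no useful sensitisation. A transporter plus DCK could thus leave araA weakly activated. The second gene should be human adenosine kinase (ADK).

Hence, integrate ADK and DCK, make the strain prototrophic, and use that medium. Titrate from roughly 10–20 μM, including an engineered Pol δ proofreading mutant as the sensitive reporter. Liquid culture with extracts goes beyond what is established, so first confirm that inhibition depends on the kinases by running kinase-free wells alongside.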